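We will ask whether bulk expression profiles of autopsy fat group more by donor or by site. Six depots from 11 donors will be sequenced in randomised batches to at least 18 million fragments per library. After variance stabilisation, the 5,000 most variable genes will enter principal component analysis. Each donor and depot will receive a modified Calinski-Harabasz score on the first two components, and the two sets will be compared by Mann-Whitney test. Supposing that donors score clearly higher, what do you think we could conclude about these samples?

You could conclude that, along the two main axes of expression variation, these samples group more by donor than by anatomical site.

Could choosing the 5,000 most variable genes have created that result? The filter uses no labels, so it admits strong depot differences as readily as strong donor differences. The excluded genes vary little and would contribute little to the leading components, so including them is unlikely to reverse a clear ranking. Randomised batches also make library processing an unlikely explanation.

The finding describes bulk tissue as collected, including its cell composition and each donor's circumstances of death. Particular gene sets can still follow depot while donor dominates the overall picture.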